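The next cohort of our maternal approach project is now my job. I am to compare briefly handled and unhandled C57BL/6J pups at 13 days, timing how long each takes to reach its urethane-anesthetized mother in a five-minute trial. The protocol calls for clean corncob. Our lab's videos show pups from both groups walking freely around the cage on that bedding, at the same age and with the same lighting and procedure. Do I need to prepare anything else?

I know from others' bench experience that pups this age mostly freeze on completely clean bedding, which can make them look unattached. That is when I would reach for 30 cc of soiled home bedding in 100 cc of clean corncob. But our videos show both groups moving freely under exactly the conditions I will use, so I have no freezing to correct. Adding home bedding would only change an odor condition in a working protocol. I will keep the clean corncob, note any immobility as I score approach, and run the cohort as written.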